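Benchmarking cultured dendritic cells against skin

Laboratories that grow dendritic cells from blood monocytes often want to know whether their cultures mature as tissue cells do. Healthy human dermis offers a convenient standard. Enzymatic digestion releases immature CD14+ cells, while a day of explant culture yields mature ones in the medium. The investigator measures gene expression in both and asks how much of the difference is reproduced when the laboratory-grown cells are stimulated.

The standard is valid only if both skin samples contain the same cell type, which means **sorting CD14+CD1c+ cells from each**. Digestion releases these dendritic cells together with CD14+CD1c− macrophages, whereas migration leaves the macrophages behind. A standard based on CD14 alone thus contains hundreds of subset differences, and a good culture model could be rejected for failing to reproduce them.

The distortion can be estimated. When macrophages provide a fraction f of digest RNA, a constant dendritic-specific transcript seems to increase about 1/(1−f)-fold. A share of two thirds would give a spurious tripling.

Prepare the standard as follows.

1. Digest with a collagenase tested for marker preservation, such as a suitable type IV. Establish yields early, because the target cells are few.
2. In both preparations, select live CD45+HLA-DR+ singlets lacking CD3 and CD19. Remove autofluorescent macrophages and XCR1+ cDC1.
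3. Display CD14 against CD1c, placing boundaries with each preparation's own fluorescence-minus-one controls.
4. Collect the double positives, including those whose CD1c has dimmed in culture. Leave out CD14−CD1c+ cDC2.
5. Save the digest's CD14+CD1c− fraction. Its characteristic genes should not dominate those that decline in your standard.
6. Confirm that fresh targets are CLEC5A-high, lack surface DC-SIGN and carry less Siglec-1 than macrophages. Do not gate on lectins, since several are lower after migration.
7. Assess maturation by CD80 and CD86, also without gating. Surface CD83 may remain absent.

The evidence for this scheme is thin, and reports conflict. Verify locally that CD1c− cells are rare in the medium, recoverable from the spent dermis, and still negative after 24 hours of culture alone. Inflamed skin may behave differently. Even a properly matched standard includes other effects of culture, and digestion can narrow the contrast by inducing maturation transcripts.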